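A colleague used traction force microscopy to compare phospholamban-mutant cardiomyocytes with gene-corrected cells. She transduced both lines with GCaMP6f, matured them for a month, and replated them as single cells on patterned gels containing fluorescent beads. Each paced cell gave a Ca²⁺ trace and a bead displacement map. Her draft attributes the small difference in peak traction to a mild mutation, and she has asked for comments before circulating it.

Repeat the traction measurement in sensor-free cells before calling the mutation mild. A month of GCaMP6f is a month of added Ca²⁺ buffering, which can strengthen diseased cells and slightly weaken healthy ones. Because this changes the cells themselves, any force instrument will inherit the bias. The draft should say that its deficit was measured under sensor expression and may be considerably understated.

Start by dividing each differentiation of both lines three ways: no virus, empty vector, and GCaMP6f at a matching dose. Use several wells per condition and several independent batches. Hold age, gel stiffness, pattern size, pacing and bath Ca²⁺ constant.

For each condition, divide mean mutant force by mean corrected force to obtain R. The headline result should be 1 − R without virus. Comparing that condition with empty vector reveals any effect of transduction.

Next, estimate I = R(sensor) / R(empty vector). Fit log force with a genotype-by-vector interaction, accounting for batch and well, and exponentiate the interaction's limits for a confidence interval. An I above one points to masking. Keep conditions separate unless the interval excludes a distortion large enough to matter, and examine raw forces to tell mutant recovery from control impairment.

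The existing Ca²⁺ traces may also describe partly treated cells. Load sensor-free cells briefly with Fura-2, which buffers only around the time of recording, and measure time to 80% decay alongside amplitude and decay constant.

If rescue appears, express parvalbumin as an independent buffer and verify its localization. Look for reduced stress using BiP transcripts and phosphorylation of AMPK and pyruvate dehydrogenase, bearing in mind that these can improve without force recovering.

Evidence for the effect is limited to one patient background, so she cannot simply rescale her data. If her own comparison excludes a meaningful interaction, later experiments can omit the added conditions.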